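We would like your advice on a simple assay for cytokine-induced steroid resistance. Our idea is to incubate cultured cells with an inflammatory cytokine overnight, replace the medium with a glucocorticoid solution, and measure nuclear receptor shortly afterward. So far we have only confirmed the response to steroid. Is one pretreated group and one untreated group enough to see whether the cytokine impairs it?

Add a group that gets cytokine overnight and again in the steroid solution. Replacing the medium removes the stimulus, and a slowly developing effect can disappear within an hour. With IL-1β in lung epithelial cells, expect nuclear receptor to fall by around 30% under continuous exposure, but hardly at all with pretreatment or co-treatment alone. Include a co-treatment-only group too, match all medium changes, and compare each group with steroid alone. Other cytokines may act more lastingly, so judge your washout result beside the continuous group before calling it negative.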